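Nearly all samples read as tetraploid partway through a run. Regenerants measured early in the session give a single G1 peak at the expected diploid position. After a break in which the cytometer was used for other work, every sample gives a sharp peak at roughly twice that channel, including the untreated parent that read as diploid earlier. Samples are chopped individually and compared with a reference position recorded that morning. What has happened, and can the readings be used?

Most likely the other user changed the detector gain or loaded different settings, so the morning's reference position no longer applies. The untreated parent cannot have doubled during the break, so the shift is in the measurement.

Reload the morning's settings and run freshly chopped parent:

- If the peak returns to its original position, the settings were responsible. The gain or voltage stored in the data files should confirm this.
- If it stays high, suspect residual dye or a staining difference. Flush the fluidics, make fresh stain, standardise staining time and check with calibration beads.

The early readings stand, but the later ones cannot be scored against the morning reference. You can provisionally rescore them against the parent measured after the break, provided nothing changed again. A peak ratio near 1 means diploid and near 2 means tetraploid, so samples sitting alongside the shifted parent are probably all diploid. True tetraploid nuclei would now be at four times the original channel and could be off scale, so you may have missed mixoploids.

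Rerun anything you intend to keep or report, with the diploid peak at about one fifth of full scale. Chop each sample together with an internal standard whose peaks do not overlap yours, and score the ratio, which is unaffected by changes in gain.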